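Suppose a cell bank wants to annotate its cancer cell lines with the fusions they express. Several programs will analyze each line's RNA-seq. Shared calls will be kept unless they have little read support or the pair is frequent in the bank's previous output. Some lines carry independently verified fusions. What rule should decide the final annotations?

Let known pathogenic pairs with at least two callers bypass filtering. To see why, note that votes come from today's sample, while frequency comes from earlier output. Survival requires passing both tests, so extra votes cannot save a real fusion that looks common. This is documented for one synthetic-control pair, and cell lines need their own check.

A bypass covers only listed pairs. Hence, run verified lines with no filters, filters, and filters plus bypass, tracing each loss by frequency and reads. Then annotate with the bypass enabled.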